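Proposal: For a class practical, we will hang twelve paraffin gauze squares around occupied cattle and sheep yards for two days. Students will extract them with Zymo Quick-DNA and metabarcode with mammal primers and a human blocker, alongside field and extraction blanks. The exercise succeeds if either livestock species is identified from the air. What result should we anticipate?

Review: Contamination by novice hands is the obvious concern, but the blocker and blanks provide for it. I also paused over the greased collector, because a coating that aids capture may impair the analysis and erase faint signals. Paraffin gauze yields around half the taxa of larger dry cotton squares extracted with DNeasy Blood & Tissue, possibly in part for that reason.

Such a loss changes the answer when the answer rests on scarce wildlife or on the length of the list. This class needs just one domestic species, sampled beside a plentiful source, and weaker workflows can detect domestic animals as well as the best one. A passing possum may well be missed, with no effect on the exercise.

Expect cattle, sheep or both among the reads, and run the practical as written.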